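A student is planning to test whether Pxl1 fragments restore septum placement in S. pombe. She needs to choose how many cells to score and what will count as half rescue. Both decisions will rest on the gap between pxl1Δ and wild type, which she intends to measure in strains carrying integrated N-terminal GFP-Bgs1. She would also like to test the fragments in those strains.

**What threatens her calculations?** GFP-Bgs1 partially suppresses pxl1Δ sliding and septation defects, so her baseline probably already includes some rescue.

**How should she set the baseline?** She should stain untagged strains with Calcofluor White and count septa over 10% of cell length off center, expecting about a third in the mutant and essentially none in wild type.

**Can she keep her strains?** She should compare the gap in both backgrounds across independent isolates. Tight agreement would permit their use for this readout. If the tagged gap is smaller, as expected, she should plan and run the assay with untagged Bgs1.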